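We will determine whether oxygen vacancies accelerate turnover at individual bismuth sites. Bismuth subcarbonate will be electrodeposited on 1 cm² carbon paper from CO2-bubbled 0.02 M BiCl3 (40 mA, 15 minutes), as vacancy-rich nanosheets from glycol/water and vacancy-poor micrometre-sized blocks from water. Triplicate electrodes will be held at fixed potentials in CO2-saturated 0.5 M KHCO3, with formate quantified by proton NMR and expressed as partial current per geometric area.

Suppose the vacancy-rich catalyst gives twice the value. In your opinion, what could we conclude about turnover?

Let's write down what we measure. Formate current per geometric area equals the number of working sites on that square centimetre, times the turnover per site, times the charge of two electrons. Doubling the current tells us turnover has doubled only if the site counts match.

But changing the solvent changes shape as well as vacancy content. For a thin sheet, surface per volume is about two divided by the thickness, and for a cube it is six divided by the edge. If we take roughly 10–20 nm sheets and 1 µm blocks, the sheets have about 15–35 times more surface for the same amount of material. Stacking and poor wetting will reduce that advantage, and equal deposition charge needn't give equal loading. Still, we need only a factor of two to explain the whole result, so extra surface could easily account for it. With five times as many accessible sites, for example, twice the current would mean each site runs at 40% of the rate.

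We also have to ask whether the sites we made are the ones doing the work. Bismuth subcarbonate can reduce towards metallic bismuth at formate-producing potentials, changing both area and vacancy content. How much depends on potential and time, so we would need to characterise the electrodes in or just after operation.

We can conclude that the nanosheet electrode makes formate twice as fast per geometric area, but we cannot say whether turnover per site is higher, equal or lower. To find out, we should compare currents at low overpotential, where CO2 supply isn't limiting, and normalise to accessible bismuth surface. Double-layer capacitance gives only a rough guide because the carbon paper contributes too. The cleaner test is to vary vacancies within the same nanosheets, perhaps by mild oxidative annealing, while confirming that phase and area are preserved.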